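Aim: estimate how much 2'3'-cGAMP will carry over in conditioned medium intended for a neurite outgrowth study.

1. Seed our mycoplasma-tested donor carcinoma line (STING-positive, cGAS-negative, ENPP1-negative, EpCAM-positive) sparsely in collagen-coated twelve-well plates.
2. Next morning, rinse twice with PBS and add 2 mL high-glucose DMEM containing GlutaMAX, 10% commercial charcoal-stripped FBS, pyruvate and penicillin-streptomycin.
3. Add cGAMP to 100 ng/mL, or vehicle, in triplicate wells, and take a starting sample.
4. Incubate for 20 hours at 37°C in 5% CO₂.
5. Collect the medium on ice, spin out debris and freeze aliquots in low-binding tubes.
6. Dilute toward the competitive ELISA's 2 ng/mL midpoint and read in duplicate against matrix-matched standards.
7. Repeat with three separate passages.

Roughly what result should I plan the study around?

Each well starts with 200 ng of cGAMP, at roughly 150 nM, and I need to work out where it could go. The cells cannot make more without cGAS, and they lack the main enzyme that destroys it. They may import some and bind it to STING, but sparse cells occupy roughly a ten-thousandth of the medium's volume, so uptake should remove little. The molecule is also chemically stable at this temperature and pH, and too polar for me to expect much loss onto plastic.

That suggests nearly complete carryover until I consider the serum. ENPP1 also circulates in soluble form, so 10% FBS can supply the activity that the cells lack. That holds for ordinary FBS, but yours is charcoal-stripped. Is the enzyme still active? Chemistry wouldn't predict its loss, yet it has been observed experimentally that commercial stripped serum can fail to hydrolyze cGAMP. With no ENPP1 from your cells either, I would plan on close to 100 ng/mL remaining.

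That isn't established for every product, so add one lot check. Rinse twice as planned to remove the old serum. Put 2 mL of stripped-serum medium on the cells and in three empty wells, add cGAMP to 100 ng/mL, and sample immediately and at 20 hours. Dilute everything 1:50, then divide final by starting concentration. Expect recovery near one throughout; low cell-free recovery would point to the serum lot.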